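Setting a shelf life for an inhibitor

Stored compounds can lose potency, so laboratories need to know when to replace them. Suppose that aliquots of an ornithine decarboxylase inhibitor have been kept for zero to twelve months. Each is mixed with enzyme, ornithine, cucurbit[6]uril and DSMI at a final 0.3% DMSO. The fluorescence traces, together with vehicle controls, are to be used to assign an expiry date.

These traces could make a decayed stock look sound. DMSO competes with DSMI for its host, and about 0.056% halves the fluorescence. At 0.3%, every reaction is dim and changes little, however well the vehicle is matched.

Run the reactions without reporter, then dilute timed samples at least 60-fold into it and read at once. This brings DMSO to 0.005%, a provisional ceiling to confirm by titration. Check with matched standards that putrescine remains measurable, and test each aliquot without enzyme. Then plot potency against storage time to set the date.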